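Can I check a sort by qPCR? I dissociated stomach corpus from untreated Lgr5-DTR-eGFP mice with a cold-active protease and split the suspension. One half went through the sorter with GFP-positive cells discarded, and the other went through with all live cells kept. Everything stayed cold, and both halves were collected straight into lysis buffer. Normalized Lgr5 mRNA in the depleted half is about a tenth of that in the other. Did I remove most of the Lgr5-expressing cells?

Most people would simply compare Lgr5 levels, and here that works. It can fail after three daily diphtheria toxin doses in living mice, where survivors apparently raise Lgr5 enough to hide almost complete chief cell loss. That setting calls for counting cells stained for gastric intrinsic factor, although labs' findings are mixed, so check it if you try ablation. Your cells stayed cold and were lysed immediately, leaving no opportunity to compensate. Confirm that your reference genes are stable, then report 1 − 0.1, or about 90% of the Lgr5 signal removed.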